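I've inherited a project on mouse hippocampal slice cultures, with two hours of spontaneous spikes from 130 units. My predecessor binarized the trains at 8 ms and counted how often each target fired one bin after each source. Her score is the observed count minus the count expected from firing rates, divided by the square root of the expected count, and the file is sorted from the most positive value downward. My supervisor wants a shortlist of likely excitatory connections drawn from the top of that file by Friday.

I'll take candidates from the top of the existing ranking, since this score already measures what I need: extra target firing after a source spike.

I would hesitate if the file held mutual information or transfer entropy. Those rise for predictable silence as well, so their upper tails can fill with anticorrelated, mostly unconnected pairs. Her score is observed minus expected, which sends any such pair below zero. A separate sign filter would leave the top of the file unchanged.

That leaves the ordinary cleanup. First I'll take the scores above zero and raise them to whichever power makes their distribution least skewed.

Next I'll deal with units that join in everything. For each pair, I'll multiply the source's average outgoing score by the target's average incoming score, omitting the pair itself. I'll regress the scores on that product and work with the residuals.

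Then I'll even out the spread, which is often worthwhile for coincidence-based scores. With v as the source's outgoing residual standard deviation times the target's incoming one, each residual gets divided by sqrt(max(v, median v)).

For the cutoff I need known wiring, so I'll simulate networks with rates and bursting like these slices. I'll count the connections inferred at 80% precision before and after each adjustment, and keep the adjustments that help. Their support comes from sparse, irregularly firing models, and slices may behave differently. When calculating recovery, I'll count only synapses whose target ever fired in the source's bin or the following one. The same simulations will let me compare her 8 ms bins and one-bin lag with alternatives.

On Friday I'll hand over the pairs above the cutoff as candidates, noting that inhibitory and unused synapses are outside the list's reach.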